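A stored blood extract can read too high, even when kept frozen. Measured NAD+ in water eluates of human dried blood spots on untreated or detergent-coated cards rises to roughly 1.5 to nearly 3 times its original value over a couple of months at −20 °C. If you assume that storage only causes losses, you will treat an inflated reading as a lower bound. Be alert whenever you elute a metabolite from a biological sample into water and store it before adding organic solvent. A likely explanation is that enzymes survive drying and make NAD+ in the eluate, possibly from NADP. Alternatively, loss of the stored internal standard could inflate the calculated concentration.

1. **Add two volumes of acetonitrile to the eluate before freezing it.** This gives 67% acetonitrile and prevents the rise. Adding it after storage does not undo the change.

2. **If you can choose the card, use DMPK-B.** Its eluates do not rise even in water, whereas those from untreated Whatman 903 and DMPK-C cards and detergent-coated DMPK-A cards do. DMPK-B is guanidinium-coated, but the benefit is established for this product rather than for the coating. Store the cards at 4 °C.

3. **Check your own workflow.** Elute spots from a few donors, analyse one portion immediately, and freeze the rest with and without acetonitrile for your usual storage time. Accept a storage method only if it stays within limits in both directions, such as 85–115% of the immediate reading. Compare with fresh blood too, because cards read low even without storage, by about a quarter for untreated ones.

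4. **Replace results from affected eluates already stored in water.** Re-extract spare spots whose storage you have validated, or collect again, instead of applying a correction factor. The rise is known in healthy donors' blood, and a similar one could make a deficient sample look normal, so do not use these readings to exclude deficiency.

Refrigerated liquid blood also shows a smaller, temporary rise in NAD+. The related metabolite NMN instead reads low in stored eluates, and with untreated cards it reads lower still in acetonitrile, so the solvent does not protect everything. For other metabolites, species, collection devices or storage conditions, including −80 °C, do not assume safety. Run the check in step 3, and if readings rise, try acetonitrile before freezing as the first remedy. For NAD+ from blood spots, analyse the eluate immediately or add the acetonitrile before it goes into the freezer.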